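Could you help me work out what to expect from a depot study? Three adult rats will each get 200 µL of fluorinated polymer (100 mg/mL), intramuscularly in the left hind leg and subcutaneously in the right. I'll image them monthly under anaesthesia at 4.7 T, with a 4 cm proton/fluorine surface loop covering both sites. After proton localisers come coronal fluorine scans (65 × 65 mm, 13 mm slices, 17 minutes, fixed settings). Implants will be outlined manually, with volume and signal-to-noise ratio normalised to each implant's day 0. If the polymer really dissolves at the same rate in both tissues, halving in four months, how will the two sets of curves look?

Besides their tissue, the two implants differ in position relative to the coil. For a loop of 2 cm radius, on-axis sensitivity is roughly 90% of the central value at 5 mm depth and 50% at 15 mm. A deeper intramuscular implant could therefore look much dimmer despite containing the same amount of polymer. However, each implant is divided by its own day 0 value, so a constant sensitivity factor, including the local flip angle, cancels from signal-to-noise ratio.

Changes in position do not cancel. A 2 mm shift could alter signal by roughly 10 to 15%, and more near the edge of the loop. Mimicking an extra halving would require a sustained shift approaching a centimetre. In adult rats checked with proton localisers, visit-to-visit scatter is much more likely than such a drift.

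Outlining also cancels imperfectly, because a dimmer or thinner implant loses its edges into the noise sooner. Each dose probably contains fluorine at around molar concentration, so both should be clearly visible in 17 minutes through the early decline. The bias should matter mainly in the tail. With 13 mm slices, however, outlined volume mostly represents projected area. Thinning through the slice appears as reduced brightness, while lateral shrinkage appears as reduced volume, so depot shape can affect how the loss is divided between them.

The normalised curves should therefore decline broadly together, with positioning scatter and no large separation caused by depth alone. Volume and signal-to-noise ratio need not each halve in four months. Their product, using the mean signal within the outline, is the better measure of amount and should be roughly 50% at four months, 25% at eight and 12% at twelve in both legs, once the depots have settled. Modest differences in either measure alone, or earlier disappearance of the dimmer implant near the detection limit, would not demonstrate different dissolution rates.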